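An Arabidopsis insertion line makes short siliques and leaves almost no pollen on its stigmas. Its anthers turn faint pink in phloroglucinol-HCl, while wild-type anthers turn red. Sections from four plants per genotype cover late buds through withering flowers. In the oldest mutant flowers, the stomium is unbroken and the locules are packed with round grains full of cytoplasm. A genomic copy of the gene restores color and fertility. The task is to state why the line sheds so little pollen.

Report that the line sheds little pollen because its anthers fail to dehisce.

That conclusion would be unsafe if it rested on pale staining and complementation. Phloroglucinol responds mainly to coniferaldehyde residues, so a nearly colorless anther can retain lignin, open on time and shed little because its pollen has aborted. Here, however, the sections show anthers still sealed and full of developed grains as the flowers wither. Opening and contents have both been examined, and the straightforward reading holds.

Prepare the report from the material in hand.

1. Arrange mutant and wild-type sections by age. Mark where the wild type opens its septum, normally at anther stage 12, and its stomium, normally at stage 13.

2. Show the intact mutant stomium in the oldest flowers, with the retained grains in the same image. This is the main evidence, because it shows that there is pollen to release and that it has no exit.

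3. Tally open and closed anthers for each plant. Treat the four plants as the biological replicates, since several sections of one anther are not independent observations.

4. Present the faint color as evidence of altered lignin content or composition. A wall defect is a reasonable proposed mechanism, as some secondary wall mutants do have anthers that stay shut, although color alone does not measure the amount of lignin.

5. Present the complementation as evidence that the disrupted gene is responsible for both the staining and the fertility phenotypes.

A suitable summary is: "Mutant anthers remain closed with pollen inside, showing that poor release results from failed dehiscence. They also stain weakly with phloroglucinol-HCl, suggesting altered lignin content or composition." No further experiment is needed to support that statement.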